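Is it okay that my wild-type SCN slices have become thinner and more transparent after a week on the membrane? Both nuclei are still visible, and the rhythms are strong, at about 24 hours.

Yes, that's normal. SCN slices flatten and become more transparent over the first week or so as cells damaged by cutting are cleared and the tissue settles onto the membrane. With both nuclei visible and strong rhythms near 24 hours, yours sound healthy. Unhealthy slices tend to turn white and opaque, break up or lose their signal.

Carry on as you are, keeping the dishes well sealed and the medium below the membrane so the slices stay moist without being submerged. If you're planning a treatment, now is a good time to start.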